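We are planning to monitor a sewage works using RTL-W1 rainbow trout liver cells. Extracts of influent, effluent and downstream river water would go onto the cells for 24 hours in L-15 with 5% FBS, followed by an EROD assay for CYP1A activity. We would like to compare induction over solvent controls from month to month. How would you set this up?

First find out whether your medium raises the solvent control. In one human HepG2 reporter line for AhR, the receptor that induces CYP1A, dark-stored serum-free DMEM gives around 200–300 times the PBS signal in four hours. Adding 10% FBS cuts that unpredictably. Anything similar in trout cells could pass for a monthly change in pollution, though its size in L-15 needs measuring.

On two separate days, compare freshly added medium with calcium- and magnesium-free PBS for four hours, using triplicate solvent and beta-naphthoflavone wells in each. Neat adult human serum also lowers the HepG2 background and is worth trying. Check viability, and measure cyp1a mRNA alongside EROD. EROD needs enzyme, and CYP1A1 protein is undetectable on blots after PBS exposure of human cells. Include medium controls at 24 hours too.

Keep L-15 if its baseline stays near the alternative's and induction is good on both days. Otherwise, use short exposures in the tolerated fluid with the larger repeatable fold induction. Since fluids can reorder samples, confirm your site ranking in a second fluid and by mRNA before monitoring begins.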